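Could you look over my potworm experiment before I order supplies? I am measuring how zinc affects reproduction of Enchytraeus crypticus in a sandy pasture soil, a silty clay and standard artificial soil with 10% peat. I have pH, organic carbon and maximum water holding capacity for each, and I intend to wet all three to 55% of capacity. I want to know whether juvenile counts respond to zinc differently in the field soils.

Change the watering so that all three soils have the same suction. The usual 40–60% of capacity suits artificial soil, but fine pores grip water, and your silty clay could be near −1,600 hPa even at 60%. Drought could then pass for zinc sensitivity.

Pack three samples per soil as in your vessels and record dry bulk density. Saturate them, then measure equilibrium water contents from pF 0 to at least 2.5, where pF is log10 of suction in hPa. Fit a van Genuchten retention curve to each soil.

Your target is the artificial soil's pF at 55% of capacity, about 1.6 (−40 hPa). Multiply each soil's volumetric content there by water density over bulk density to get grams of water per gram of dry soil. Expect roughly 65–80% of capacity in the field soils.

Mix in the zinc first, count its solution as water, and top up each vessel without stirring. Check moisture in spare vessels after two days. This target comes from limited earthworm work, so confirm that your potworm controls reproduce well in every soil.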